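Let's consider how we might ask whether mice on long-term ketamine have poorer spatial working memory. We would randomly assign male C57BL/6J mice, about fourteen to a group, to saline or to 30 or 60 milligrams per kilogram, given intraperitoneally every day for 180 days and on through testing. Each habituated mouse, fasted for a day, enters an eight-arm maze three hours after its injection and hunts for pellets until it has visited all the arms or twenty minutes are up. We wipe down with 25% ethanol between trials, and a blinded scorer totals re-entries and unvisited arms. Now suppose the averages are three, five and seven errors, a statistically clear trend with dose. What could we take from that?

Because the score includes unvisited arms, a mouse that moves poorly could accumulate errors without forgetting anything. Ketamine at these doses does cause ataxia and altered locomotion, but these effects generally resolve within about an hour. Its half-life in mice is roughly 15 to 30 minutes, so three hours allows six or more half-lives, leaving a few percent of the peak at most. Norketamine lasts somewhat longer but is less potent. The time limit is also generous, since a habituated, hungry mouse ordinarily covers eight arms in several minutes. Producing four extra errors through omissions would require severe slowing, which is unlikely by then, and slowness alone does not generate re-entries.

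Six months of treatment could also reduce appetite or cause bladder discomfort, weakening the drive to search. Again, this would have to make mice abandon much of the maze despite a day of fasting, and would be evident as timed-out trials and uneaten pellets. It is an unlikely main explanation, and the existing score sheets would show it when re-entries and omissions are listed separately.

The values themselves are sensible for a memory effect. Choosing randomly among eight arms takes about 22 entries to visit them all, giving roughly 14 re-entries. Averages of three, five and seven therefore fit animals that all search better than chance but become progressively worse at avoiding arms already visited.

The reasonable conclusion is that long-term daily ketamine produces a dose-related impairment of spatial working memory, as measured by this maze, in male C57BL/6J mice. Acute motor impairment is unlikely to account for it. Since dosing continues through testing, the finding applies to mice still on ketamine, which is the question posed. Whether the deficit persists after withdrawal would be a separate experiment.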